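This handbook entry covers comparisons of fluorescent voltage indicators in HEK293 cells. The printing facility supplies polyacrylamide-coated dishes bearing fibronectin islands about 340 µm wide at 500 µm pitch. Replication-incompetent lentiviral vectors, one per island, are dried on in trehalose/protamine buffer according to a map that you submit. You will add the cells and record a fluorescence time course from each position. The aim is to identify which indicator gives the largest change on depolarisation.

A hasty result can credit one indicator with its neighbour's signal, particularly if the dish was washed to tidy it up during seeding. Rinsing can increase cross-contamination, possibly by pushing vector or loosely attached cells across gaps of only about 160 µm. Steps 3 to 5 therefore matter most.

1. Request duplicates, vector-free islands and adjacent markers of different colours, so that any mixing will be visible.
2. Hold the dishes on ice and seed on the day of printing. Do not freeze them, because transduction falls substantially.
3. Do not rinse the print. Gently add cells in complete medium at about 40% confluence. Left alone, the vector appears to stay mostly on the surface and enter cells that settle on it.
4. Leave the dish untouched for 30 minutes at room temperature so that cells can begin attaching.
5. Carry it smoothly to 37 °C and 5% CO₂ in the seeding medium. Do not wash away floating cells, as the repellent gel already confines growth.
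6. Image on day two or three, before easily detached mounds form around day four. Medium exchange and perfusion are tolerated once the array is established.
7. Estimate contamination by dividing fluorescent cells by all cells on the vector-free islands. If it is high, review liquid handling and overgrowth first, since an added wash may make it worse.
8. Confirm that cells within each island respond together. Occasional cells still relocate, so give less weight to pixels whose time course disagrees with their island's before averaging.

Support for omitting rinses is qualitative and limited to HEK293 cells on this surface, and the size of the effect is unknown. Test rinsed against unrinsed dishes from one print run whenever you change cells, buffer or substrate, and adopt a rinse only if it performs better.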